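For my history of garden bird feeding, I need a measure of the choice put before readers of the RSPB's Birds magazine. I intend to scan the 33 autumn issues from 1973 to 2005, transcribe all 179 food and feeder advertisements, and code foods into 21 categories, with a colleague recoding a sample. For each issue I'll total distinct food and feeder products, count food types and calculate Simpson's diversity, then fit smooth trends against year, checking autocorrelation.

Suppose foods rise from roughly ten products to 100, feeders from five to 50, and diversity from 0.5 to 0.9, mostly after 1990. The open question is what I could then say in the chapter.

The natural reading is that advertised choice expanded greatly. Could the rise merely reflect more advertising pages? That would matter if I were estimating the whole market, but my subject is what readers were shown, and I am counting every relevant advertisement in the same season each year. More distinct products on the page means more choice put before them.

The reading stands. I can write that between 1973 and 2005, the foods and feeders advertised in autumn issues of Birds each increased roughly tenfold, mostly after 1990. Foods also became more varied: the chance that two randomly chosen products belonged to different categories rose from about half to nine in ten.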